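A peak at 4.8 Å is the customary X-ray signature of peptide β-sheets. Certain fibrils show one near 6 Å instead, possibly through slanted packing and sheet stacking, although infrared spectroscopy still finds their sheets. A signature can belong to just one version of a thing, and vanish while the thing remains.

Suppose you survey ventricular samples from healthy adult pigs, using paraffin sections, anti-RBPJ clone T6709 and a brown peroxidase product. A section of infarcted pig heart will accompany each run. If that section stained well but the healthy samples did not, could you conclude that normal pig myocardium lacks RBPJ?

Here again, absence would be inferred from a single signature, which other forms of the target might not give. The cases match in logic, though not in mechanism.

| Role | Fibrils | Heart |
|---|---|---|
| Target | β-sheets | RBPJ |
| Signature | 4.8 Å peak | T6709 staining |
| Form at risk | Differently packed sheets | RBPJ without Notch activity |
| False verdict | Sheets lost | Protein absent |

You could not draw that conclusion. In mice, T6709 apparently reflects Notch activation and can miss the RBPJ of unstressed heart, so an infarct control cannot validate a resting negative. The mouse reports are mixed, and pigs need their own test. Stain adjacent sections with a total-RBPJ antibody such as D10A4, first confirming that it recognises the pig protein. Begin at 1:300 after pH 9 retrieval, and look for nuclear staining where T6709 gave none.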